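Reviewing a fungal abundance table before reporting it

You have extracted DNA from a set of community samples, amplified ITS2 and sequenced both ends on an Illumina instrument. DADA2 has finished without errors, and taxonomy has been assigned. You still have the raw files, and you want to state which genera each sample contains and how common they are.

Reported as it stands, the table may miss a sample's most abundant genus and overstate everything else.

**Cause.** Some taxa yield reads whose quality fails partway through. The usual truncQ=2 leaves most of the damage attached, so these pairs are selectively rejected during filtering or merging. A looser maxEE tends only to postpone the loss until merging.

**Diagnosis.** With primers and read-through removed, examine both read directions sample by sample. Look for a steep decline or broadening quartiles confined to certain samples. Clean plots do not rule out losses of rare taxa.

**Remedy.** The first step does most of the work.

1. Return to the unfiltered, primer-free reads and process every sample with Trimmomatic PE, using SLIDINGWINDOW:5:20. Each read is cut where a five-base average first dips under 20. Discard orphaned mates.
2. Apply filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50.
3. Relearn the error rates, then denoise and merge. Any substitute pipeline must tolerate variable read lengths.

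**Verification.**

1. Express each sample's count at every stage as a fraction of its raw count, and investigate outliers.
2. Using your original table, calculate log2(new relative abundance / original relative abundance) for each genus in each sample. List genera that were originally zero separately. Inspect counts as well, since proportions can fall without any reads being lost.
3. Compare the results with cultures or visible growth, and with a mock containing the expected taxa. Equal DNA masses will not give exactly equal reads, because genome size and ITS copy number vary.

**If long amplicons disappear.** The mates' combined length may now be less than the amplicon plus the default 12-base overlap. Trim less strictly, concatenate the pairs or use only forward reads.

**Limits.** The underlying mechanism is unconfirmed, its reach across fungi and platforms is unknown, and other window settings may suit your controls better.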